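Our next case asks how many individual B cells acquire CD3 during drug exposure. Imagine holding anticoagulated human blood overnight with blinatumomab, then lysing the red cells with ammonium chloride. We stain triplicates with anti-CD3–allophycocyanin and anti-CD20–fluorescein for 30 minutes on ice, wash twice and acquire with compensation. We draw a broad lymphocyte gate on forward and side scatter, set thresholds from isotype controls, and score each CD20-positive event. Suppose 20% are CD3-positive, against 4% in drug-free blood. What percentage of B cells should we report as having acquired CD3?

I'm tempted to subtract 4 from 20, but that assumes each CD20-positive event is one cell. Blinatumomab binds CD19 on B cells and CD3 on T cells, holding them together and promoting an adhesive synapse. A B cell attached to a T cell passes through the laser as one event carrying both CD20 and CD3, without having acquired anything.

Would those pairs survive preparation? Ammonium chloride lysis, cold staining and two washes will break some, but none is a reliable dissociation step. A broad lymphocyte gate will admit many of the survivors, and there is no singlet gate. Compensation and isotype controls cannot help, because both antibodies are binding their proper targets. Only about one in six CD20-positive events would need to be a conjugate to explain the entire increase. With T cells normally outnumbering B cells and a drug designed to join them, that is quite plausible. Real transfer by trogocytosis is possible too, but this scoring pools it with conjugates.

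I also can't treat the denominator as constant. Overnight exposure can kill B cells, enriching the remaining CD20-positive events for the small normal population of CD20-dim T cells. Those may contribute to the 4% baseline. They would need roughly 80% or greater B-cell loss to explain the whole rise, so I suspect conjugates first, although lesser killing could add to it.

I wouldn't report either 20% or 16% as B cells that acquired CD3. The data show only that 20% of CD20-positive events were CD3-positive, against 4% without drug, and the true acquisition figure is probably much lower and could be near zero. To measure it, I'd repeat with EDTA and mechanical dissociation, a viability dye, pulse-width or area-versus-height singlet gating, counting beads and an independent B-cell marker such as CD22. I'd then use imaging to confirm that the remaining double positives are single B cells bearing CD3.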